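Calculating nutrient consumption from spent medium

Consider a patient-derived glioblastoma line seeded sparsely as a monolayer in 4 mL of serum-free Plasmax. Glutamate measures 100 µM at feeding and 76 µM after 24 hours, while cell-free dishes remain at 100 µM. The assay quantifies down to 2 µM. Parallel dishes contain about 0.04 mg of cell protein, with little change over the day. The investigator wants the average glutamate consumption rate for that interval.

An endpoint calculation fails when the nutrient runs out before collection. Established glioblastoma monolayers in this medium can exhaust glutamate in roughly 3 hours and go without for the remaining 21. A next-day sample then records only the amount provided, and a rate requires samples from the first hours. Experience varies between laboratories, so the final concentration should always be compared with the assay's floor.

Here, 76 µM remains, far above the 2 µM limit. The supply has lasted through the interval, and the ordinary two-point calculation is appropriate.

First, subtract the final concentration from the initial one, which gives 24 µM. The cell-free dishes were stable, so no correction is needed. Next, divide by 24 hours to obtain a fall of 1 µM per hour. Finally, multiply by the volume and divide by the protein:

Net uptake = 1 µM per hour × 4 mL ÷ 0.04 mg = 100 nmol per hour per mg.

The investigator can report this as the day's average net consumption at the stated density and volume.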